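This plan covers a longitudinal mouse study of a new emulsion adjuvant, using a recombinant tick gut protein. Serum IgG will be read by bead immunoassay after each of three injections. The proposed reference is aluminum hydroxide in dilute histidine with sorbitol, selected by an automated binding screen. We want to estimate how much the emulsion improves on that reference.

**Reference formulation.** The primary reference will contain 140 mM NaCl after all components are combined. A binding screen cannot select it, because low-salt alum may capture nearly all the antigen yet elicit weak responses, inflating the emulsion's advantage. We will calculate final ionic strength as I = ½Σcz², with c the concentration and z the charge of each ion. Sorbitol contributes nothing.

**Acceptance checks.** We will remeasure adsorption, verify conformational epitopes and monitor settling under fixed mixing and holding times. Binding of 70–80% will not disqualify a formulation.

**Groups.** Salted alum, the original alum, emulsion and antigen alone will each be tested at three antigen doses spanning a hundredfold range. Alum groups will receive equal aluminum. If resources allow only one alum formulation, we will retain the salted one.

**Analysis.** We will compare log IgG levels across doses at every bleed, since adjuvant rankings can shift with boosting. Superiority must hold against the more immunogenic alum. The salt benefit has narrow support, so the contrast between alum formulations will test it for this protein.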